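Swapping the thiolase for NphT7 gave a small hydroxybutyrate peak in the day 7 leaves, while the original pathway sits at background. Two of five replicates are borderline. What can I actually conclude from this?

You have preliminary evidence that NphT7 increases hydroxybutyrate-containing material. That fits its irreversible reaction improving acetoacetyl-CoA supply, but you haven't yet shown polymer or established the mechanism. You also can't give a fold improvement, because the original pathway is at background. Nor can you call that pathway inactive, since day 7 may be too early if it's cytosolic.

Report all five values against your detection and quantification limits, keeping the borderline ones. If the other three clear the threshold, "detected in three of five replicates, with two borderline" is fair. That spread is unsurprising for infiltrations near the detection limit.

For the next run, I'd do the following:

- Include NphT7 plus PhaB without PhaC. This is the key control, because whole-tissue methanolysis gives the same product from free hydroxybutyrate, its CoA ester and PHB. A peak that needs PhaC strongly supports polymer.
- Wash the dried tissue with warm methanol to remove monomer, then extract with hot chloroform and analyse that fraction.
- Confirm retention time and ion ratios against an authentic standard, with empty vector leaves as the blank.
- Compare both pathways on opposite leaf halves in six to eight plants. For cytosolic expression in benthamiana, re-infiltrate on day 5 and sample at days 7 and 13, because polymer builds slowly while expression fades. Check that PhaB and PhaC levels are similar around day 4, as late blots can be blank.

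If you have tissue left, try the methanol wash now on your strongest sample. Should the signal remain marginal next time, pool more tissue and use selected ion monitoring before adding replicates.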